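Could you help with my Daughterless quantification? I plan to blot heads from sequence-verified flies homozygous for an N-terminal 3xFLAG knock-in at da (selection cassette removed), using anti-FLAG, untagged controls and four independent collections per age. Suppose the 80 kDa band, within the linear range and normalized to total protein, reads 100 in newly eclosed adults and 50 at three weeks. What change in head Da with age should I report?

Report that Da in heads falls by about 50%, relative to total protein, between eclosion and three weeks of age. That is a twofold decrease, or a log2 fold change of −1.

Your design supports that reading. Both signals are in the linear range, so half the signal means about half the protein. The untagged controls establish whether the band depends on the knock-in, and 80 kDa is reasonable for tagged Da. Because the insertion is homozygous, at the native locus and free of the selection cassette, you are measuring Da made from both copies under their own regulatory sequences.

One might wonder whether an N-terminal tag affects Da's ability to activate transcription. You are measuring abundance, though, so altered activity would matter only if it fed back on Da production or turnover differently at the two ages. Da can regulate its own expression, but the same small tag is present at both ages, and any constant effect cancels in the ratio. Da is also essential for development, so obtaining homozygous adults argues that the tagged protein retains substantial function. Nothing here suggests an age-specific tag effect large enough to create a twofold decline.

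For the figure, divide each normalized value by the mean for newly eclosed flies and show all four collections at each age. Treat the collection as the replicate, and calculate a 95% confidence interval for the ratio from the log-transformed values, since the two means alone do not give the uncertainty.

You could write: "Endogenously tagged 3xFLAG-Da, normalized to total head protein, was approximately 50% lower in three-week-old flies than in newly eclosed adults (n = 4 independent collections per age)."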